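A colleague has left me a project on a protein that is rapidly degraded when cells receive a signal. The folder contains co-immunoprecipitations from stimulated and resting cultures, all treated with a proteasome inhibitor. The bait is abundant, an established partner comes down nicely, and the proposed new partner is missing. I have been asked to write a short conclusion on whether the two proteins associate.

Writing "no interaction" might bury a true partner. The inhibitor can make my controls stronger while weakening the very association I care about. Evidence that this happens is sparse, but I can test it. I will run a time course without inhibitor and choose an early harvest, accepting some bait loss. Then I will repeat the resting and stimulated samples with and without the drug together, dividing background-corrected partner signal by precipitated bait. Until that is done, my conclusion will say only that binding was not detected in proteasome-inhibited cells.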